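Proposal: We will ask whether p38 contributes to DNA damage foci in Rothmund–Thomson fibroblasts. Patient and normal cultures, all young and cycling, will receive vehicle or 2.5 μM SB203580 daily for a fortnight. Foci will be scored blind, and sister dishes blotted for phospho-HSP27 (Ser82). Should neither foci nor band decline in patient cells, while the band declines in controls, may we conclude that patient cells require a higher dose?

Review: Many readers would worry that senescence will distort p38 activity, but you are using young, dividing cultures throughout. The weaker link is that the controls are being asked to vouch for an indirect marker in other cells. Where several pathways converge on one mark, showing that a given pathway governs it in one background doesn't establish what governs it in a second.

Other kinases besides p38's substrate MK2 can phosphorylate Ser82, and your imagined blot can occur at a fully effective dose. Rothmund–Thomson fibroblasts can show no loss of phospho-HSP27 with p38 blocked, though the evidence is sparse and the cause unidentified. Escalating would sacrifice an informative negative result on foci and invite off-target effects.

Please base the dosing decision on a total MK2 blot of each strain's vehicle and drug pair, well resolved between 45 and 50 kDa. The vehicle lane must show two bands for the comparison to count. Persistence of the upper, activated one calls for checking the stock and the dosing. If only the lower one is left, accept that inhibition succeeded, and do not raise the dose to chase phospho-HSP27.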